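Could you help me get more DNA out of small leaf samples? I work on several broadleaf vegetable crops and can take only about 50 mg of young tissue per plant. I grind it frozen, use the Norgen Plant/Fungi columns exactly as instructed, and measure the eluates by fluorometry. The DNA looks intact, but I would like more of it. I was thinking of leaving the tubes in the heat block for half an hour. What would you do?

Try skipping the heat block. Lyse for ten minutes at about 25°C, inverting two or three times, and leave everything else unchanged. With this CTAB kit, young eudicot crop leaves often give about half as much again without heat, and squash about triple. Heating may dissolve polysaccharides that hinder column binding, so extending it is a poor first bet.

The mechanism is unproven and the evidence narrow. Split about ten spare powders per species equally between 25°C and 65°C, then compare yield and A260/A230 for each species separately. Keep heating any grasses.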